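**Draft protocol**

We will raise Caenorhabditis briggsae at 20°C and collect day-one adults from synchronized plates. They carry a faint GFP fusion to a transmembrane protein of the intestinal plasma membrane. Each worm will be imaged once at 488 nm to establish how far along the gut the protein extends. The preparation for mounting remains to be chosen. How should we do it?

**Comments**

Age differences in gut fluorescence would be most people's first concern, but your synchronized plates take care of that.

The measurement depends on one anchored component and doesn't need a functioning animal. In such cases, expecting a harsh step to erase everything can exclude the best method. Collagen IV, for example, still gives a strong mass spectrometry signal after digestion with collagenase, probably because its end domains resist the enzyme. Your GFP might likewise outlast heating, whereas live imaging could hide its faintest stretch behind granules and make its range look too short.

In adult C. elegans, brief fixation in 95°C water nearly eliminates gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally retain brightness and position. Soluble, peripheral membrane, nuclear interior and mitochondrial reporters preserve poorly, and the lumen rounds. The mechanism is unknown, so success in C. briggsae is only a suspicion until you pilot it.

1. Rinse tagged and untagged adults separately in S medium without levamisole.
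2. Add about 1 ml of 95°C water, trying a few seconds to a minute, and cool promptly.
3. Image them beside live siblings with identical settings.
4. In untagged worms, divide fixed by live gut intensity after subtracting background. The ratio should be far below one.
5. Adopt the shortest effective exposure only if GFP brightness and pattern match the live controls in granule-free regions.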